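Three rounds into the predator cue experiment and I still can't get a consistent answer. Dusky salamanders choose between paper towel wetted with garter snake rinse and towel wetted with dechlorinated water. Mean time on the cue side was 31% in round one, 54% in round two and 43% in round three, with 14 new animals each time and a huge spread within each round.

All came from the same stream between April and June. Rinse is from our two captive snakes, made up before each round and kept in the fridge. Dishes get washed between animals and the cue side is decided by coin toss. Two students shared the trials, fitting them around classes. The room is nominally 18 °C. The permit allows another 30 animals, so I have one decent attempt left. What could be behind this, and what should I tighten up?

My best bet is inconsistent cue strength, on top of noisy individual behaviour. With 14 animals and that spread, all three rounds could also reflect one modest effect. First plot existing results against rinse age, time of day, trial length and student.

- Fading avoidance with rinse age suggests decay, while batches can also vary with snake feeding and shedding. Make one pooled batch from both snakes, freeze single-use aliquots at minus 20 °C, and treat control water identically. Bring both to room temperature before use.

- Differences by time of day suggest an activity problem, since a resting salamander scores near 0% or 100% by accident. Start at a fixed evening time under infrared, log temperature and count crossings.

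- Trials of an hour or so may end before animals settle on a side, hiding avoidance. Snake odour may act quickly and fade, though, so check the duration in a pilot.

- A student difference suggests handling or uneven wetting. Pipette equal volumes, leave a narrow gap between towels, release centrally after five minutes under a cup, and score the video blind.

- Season is confounded with round, so collect the remaining animals together and hold them for the same period.

Pilot the batch on previously tested animals if you still hold them and the permit allows. Film for 24 hours in covered dishes, score every 15 minutes and plot hourly and cumulative occupancy to choose the trial length. If they ignore the rinse, try towels the snakes have rested on. Then use all 30 under one protocol, fixing duration and exclusions beforehand and testing individual proportions against 50%. With a standard deviation of 25 points, you could reliably detect a shift of about 13.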